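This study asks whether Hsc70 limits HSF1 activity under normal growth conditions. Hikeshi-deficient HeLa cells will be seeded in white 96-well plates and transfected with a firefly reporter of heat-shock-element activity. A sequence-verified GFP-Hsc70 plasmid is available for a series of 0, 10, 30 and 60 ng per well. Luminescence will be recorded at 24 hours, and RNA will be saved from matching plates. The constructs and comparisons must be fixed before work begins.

The conventional test would look for dimming as GFP-Hsc70 increases, but it assumes that excess protein reaches nuclear HSF1 without Hikeshi. We instead expect this construct to remain mainly cytoplasmic and raise the signal, possibly by stabilizing its client, firefly luciferase.

The primary comparison will therefore be between GFP alone and GFP-Hsc70 carrying a classical nuclear localization signal. Untargeted and export-tagged fusions will serve as compartment controls at matching doses, with localization imaged. Hikeshi add-back will provide independent rescue.

Each reporter value will be divided by the dose-matched value for the same luciferase expressed constitutively in parallel wells. We will declare repression only if light falls along with HSPA1A, DNAJB1 and HSPH1 transcripts, whose HSF1 dependence will be checked by knockdown.

Because the expected rise rests on limited evidence and its cause is unverified, we will also measure retention of constitutive cytoplasmic and nuclear luciferase, with and without chaperone. Retention is luminescence after two hours in 25 μg/ml cycloheximide divided by untreated luminescence. Increased light and retention with flat transcripts will suggest stabilization, whereas increased transcripts will suggest activation.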